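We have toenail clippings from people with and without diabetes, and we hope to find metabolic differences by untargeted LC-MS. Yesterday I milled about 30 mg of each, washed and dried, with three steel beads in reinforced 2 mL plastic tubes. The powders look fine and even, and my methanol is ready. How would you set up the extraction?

Get the dry powder into clean, preweighed tubes before any methanol touches it. Your beads will have scored the milling tubes, which then release contaminants into solvent, reinforced or not. These can dampen metabolite ionization, and subtracting blanks will not undo that.

Leave the beads and stuck residue behind, reweigh the new tubes, and extract there. Normalize each peak to the powder actually recovered instead of the original 30 mg. How much this helps with nails is uncertain, so run mock-transfer blanks beside blanks extracted in milled tubes and compare their backgrounds.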